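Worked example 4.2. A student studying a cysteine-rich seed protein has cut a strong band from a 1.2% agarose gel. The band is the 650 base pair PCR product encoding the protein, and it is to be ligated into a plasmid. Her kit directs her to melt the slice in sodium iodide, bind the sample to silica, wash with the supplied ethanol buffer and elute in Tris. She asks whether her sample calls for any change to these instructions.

She should follow the kit as written. Extra care is needed when protein itself is recovered from iodide-dissolved agarose, because it can bind silica and resist elution, possibly after oxidative crosslinking during heating. In that case, about 1% DTT or β-mercaptoethanol goes in before melting, since adding it only to the eluent is insufficient. Her band, however, is DNA. It has no cysteines to crosslink, whatever it encodes, and it elutes readily in dilute Tris. She can melt, bind, wash and elute normally, then measure the DNA concentration and set up her ligation.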